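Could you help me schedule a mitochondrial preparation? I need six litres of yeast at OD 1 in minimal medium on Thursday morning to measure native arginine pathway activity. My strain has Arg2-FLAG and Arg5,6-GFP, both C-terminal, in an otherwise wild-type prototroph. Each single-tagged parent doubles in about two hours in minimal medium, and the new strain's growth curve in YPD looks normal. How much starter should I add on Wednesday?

An inoculum calculated from the parents could leave you with six nearly clear litres. Together, these tags can cause arginine auxotrophy, which YPD conceals, even though cleavage should leave the Arg2-binding kinase untagged.

Your particular tags may differ, so first spot washed dilutions of the double, both parents and untagged cells on minimal plates with and without 1 mM arginine. Confirm that liquid growth without arginine survives redilution, then use the double's own doubling time: starting OD = 1 / 2^(hours / doubling time). If it fails, retag or use the parents separately. Adding arginine would suppress the activity you want.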